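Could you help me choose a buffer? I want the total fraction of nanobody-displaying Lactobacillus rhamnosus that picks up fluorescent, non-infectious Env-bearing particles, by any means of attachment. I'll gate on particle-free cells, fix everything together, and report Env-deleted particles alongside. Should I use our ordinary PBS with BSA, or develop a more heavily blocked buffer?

Uneven fixation might worry people, but you're fixing all tubes together. Your Env-deleted control gave me more pause, because supposedly inactive controls can act. In fly larvae, a disabled neuronal silencer can itself weaken attraction, making true silencing look less effective. Env-deleted particles can likewise stick to lactobacilli more than Env-bearing ones, probably through glycoproteins binding lectins. When they define background, capture is understated, and a competing sugar helps.

But you want total capture, so natural adhesion belongs in your answer, and blocking it would change what you measure. Use ordinary PBS with 2% BSA, without sugar. Report the percentage of cells above your particle-free gate, and list the Env-deleted value separately, as planned.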